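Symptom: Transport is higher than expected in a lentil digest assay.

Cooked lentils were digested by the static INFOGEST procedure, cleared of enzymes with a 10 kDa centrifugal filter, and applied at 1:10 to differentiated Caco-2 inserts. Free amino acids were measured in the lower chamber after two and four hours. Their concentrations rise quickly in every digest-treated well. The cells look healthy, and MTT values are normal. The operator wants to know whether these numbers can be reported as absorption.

Prepare fresh digests with a 3 kDa membrane and verify the barrier before reporting anything. Material that passes a 10 kDa filter can make monolayers leaky while leaving the cells metabolically active, so normal MTT does not exclude inflated transport. The tighter membrane may hold back small bile micelles or active enzyme fragments, but that explanation is untested.

**Prepare the samples.** Carry a water digest through every step with the lentils. After the intestinal phase, centrifuge for 10 minutes at 4,500 × g and 4°C. Ultrafilter the supernatant at 3 kDa for 60 minutes at 4,000 × g and 4°C. Pass it through a 0.22 µm filter and keep it at −80°C. Measure your analytes on both sides of the ultrafiltration step, as larger peptides and bound compounds can be lost.

**Choose the diluent.** The default is 1:10 in serum-free, phenol red-free DMEM. Its amino acids may swamp yours, in which case use a simpler buffer and validate the barrier in that buffer, particularly if it is low in calcium.

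**Test both exposure times.** Wash the monolayers and record transepithelial electrical resistance (TEER) immediately before and after exposure. Medium-only controls account for the disturbance from washing.

Normalized TEER (%) = 100 × (treated after / treated before) / (control after / control before).

Both TEER and viability must be at least 80% of control. Passing at one time does not guarantee passing at the other.

**Act on failures.** Suspect digestive fluid residues if the water digest fails, and lentil compounds if only the food fails. Either calls for more dilution. Try 1:5 only with a separate test, since some foods are not tolerated. Centrifugation or freezing alone can require about 1:40, which costs signal.

These settings rest on limited evidence, and results across laboratories are inconsistent. Confirm the fix by comparing TEER under both filtrates.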